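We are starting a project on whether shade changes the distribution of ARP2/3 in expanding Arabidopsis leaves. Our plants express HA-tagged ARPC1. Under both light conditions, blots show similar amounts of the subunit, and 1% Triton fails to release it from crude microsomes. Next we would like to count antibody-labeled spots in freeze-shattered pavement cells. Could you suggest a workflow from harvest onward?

An immunofluorescence image records only the protein that survives processing. ARP2/3 can leach from aldehyde-fixed leaves during detergent treatment regardless of its behavior in microsomes, so conventional preparation could leave you counting remnants.

Build your workflow around MBS, an amine-to-thiol crosslinker. Choosing a gentler detergent is not an established substitute.

1. Prepare room-temperature buffer containing 100 mM PIPES (pH 6.9), 10 mM EGTA, 4 mM MgCl₂ and 0.05% Triton. Avoid Tris, glycine and thiols.
2. Add MBS from dry DMSO to 400 µM, immediately immerse the leaves, and wait 20 minutes.
3. Transfer them for an hour to buffer containing 200 µM MBS, 2% fresh formaldehyde and 0.5% glutaraldehyde.
4. Rinse, freeze-shatter, and permeabilize for an hour using 0.1% Triton in PBS.
5. Quench with 50 mM glycine, then label HA and actin overnight at 4°C.

The benefit is unquantified and comes from a single laboratory's experience. Begin by testing MBS against its omission, with untagged controls and unchanged microscope settings. Compare light treatments only in cells showing well-preserved actin.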